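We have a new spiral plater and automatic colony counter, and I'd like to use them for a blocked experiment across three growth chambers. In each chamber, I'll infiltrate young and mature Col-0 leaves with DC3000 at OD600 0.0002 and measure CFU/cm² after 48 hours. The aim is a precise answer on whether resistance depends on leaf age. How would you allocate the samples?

In every chamber, give half the samples at each age to a coronatine-deficient mutant and half to its wild-type parent. Wild type can reach similar loads at both ages while the mutant grows more in young leaves, and more precise counting won't fix that. Outcomes differ across labs, so check the pattern in your chambers.

Verify equal day-zero counts, estimate each strain's young-minus-mature log₁₀ gap with a confidence interval, and test age × strain, accounting for chamber and plant. If the mutant's gap is clearly larger, retain and report both strains.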